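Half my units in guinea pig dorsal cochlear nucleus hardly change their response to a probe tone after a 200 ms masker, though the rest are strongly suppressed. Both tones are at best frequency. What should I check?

Check unit type first, because this split could well be real. Forward masking varies widely in the DCN. Pauser and buildup cells can show little suppression, or even facilitation, partly because prior depolarisation inactivates the transient potassium current that delays their firing. Classify each unit using a PSTH, a response map, spontaneous rate, and tone and noise rate-level functions. Note complex spikes, which suggest cartwheel cells, and depth, since deep tracks can enter the ventral nucleus.

The likeliest technical cause is a probe too far above threshold, where a saturated response hides masking. Fixed sound levels could divide your sample simply by sensitivity. Set the probe 10 to 20 dB above each unit's threshold.

Next, look at what the masker itself does. In nonmonotonic units, especially type IV, a loud tone at best frequency may evoke few spikes or inhibit firing, with quite different aftereffects. Step the masker from threshold to about 60 dB above it, and plot suppression against both level and masker spike count.

Timing can also hide suppression. A long gap misses units that recover quickly, while rapid repetition leaves the control response adapted. Try gaps of 5, 10, 20, 50, 100 and 200 ms, allow 1 to 2 seconds between trials, and interleave probe-alone trials. Include masker-alone trials too, and subtract their counts in the probe window, because afterdischarge can fill in a suppressed response.

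The quickest test on your next resistant unit is a 25 ms probe at 10 dB above threshold, 5 to 10 ms after the masker level that drives it best, for about 50 repeats. Lengthen the probe for buildup cells if it barely drives them alone. Inspect the rasters, since latency can shift without any change in count.

If suppression appears, your original settings were hiding it. If a well-isolated unit stays resistant across levels and gaps, treat that as a result and report recovery functions by unit type.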